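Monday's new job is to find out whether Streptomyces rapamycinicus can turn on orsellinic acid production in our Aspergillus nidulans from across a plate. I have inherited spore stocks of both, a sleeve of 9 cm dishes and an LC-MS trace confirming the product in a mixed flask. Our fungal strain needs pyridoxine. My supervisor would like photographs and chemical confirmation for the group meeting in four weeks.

Most people would start by spotting both on minimal agar, and that was my first thought. But 55 mM glucose and 10 mM nitrate produce a thick mat in which induction hardly shows. There is probably too little of the inducer, polaramycin B, for each cell, although nutrients may have their own effect. I could wrongly report that contact is essential.

I need sparse hyphae, so my bulk agar gets no carbon or nitrogen, just 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. All the food goes into two opposing 15 mm wells. With no established spacing, I will try gaps of 2, 3 and 4 cm.

The fungal well gets minimal agar with 1% glucose, 10 mM nitrate and pyridoxine. The other gets M79 agar at pH 7.2, with 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre. I will pipette 1 µL of spores onto each, using 5 × 10⁶/mL for Aspergillus and 5 × 10⁸/mL for Streptomyces.

Could hunger alone cause colour? Fungus-only plates will tell me, whereas enriching the agar would bring back the mat.

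Over seven days at 30°C, I am looking for a yellow near edge before contact and a pale far edge. Faint colour means I try less fungus first. Since the evidence for the layout is qualitative, I will include an ordinary plate too.

To exclude hidden hyphal contact, I will substitute 10 µL of sterile-filtered seven-day supernatant on a small plate, expecting less colour. Finally, I will grid both colonies into 1 cm squares and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Absorbance at 400 nm should broadly follow orsellinic and lecanoric acid by LC-MS. My conclusion will cover plates only.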